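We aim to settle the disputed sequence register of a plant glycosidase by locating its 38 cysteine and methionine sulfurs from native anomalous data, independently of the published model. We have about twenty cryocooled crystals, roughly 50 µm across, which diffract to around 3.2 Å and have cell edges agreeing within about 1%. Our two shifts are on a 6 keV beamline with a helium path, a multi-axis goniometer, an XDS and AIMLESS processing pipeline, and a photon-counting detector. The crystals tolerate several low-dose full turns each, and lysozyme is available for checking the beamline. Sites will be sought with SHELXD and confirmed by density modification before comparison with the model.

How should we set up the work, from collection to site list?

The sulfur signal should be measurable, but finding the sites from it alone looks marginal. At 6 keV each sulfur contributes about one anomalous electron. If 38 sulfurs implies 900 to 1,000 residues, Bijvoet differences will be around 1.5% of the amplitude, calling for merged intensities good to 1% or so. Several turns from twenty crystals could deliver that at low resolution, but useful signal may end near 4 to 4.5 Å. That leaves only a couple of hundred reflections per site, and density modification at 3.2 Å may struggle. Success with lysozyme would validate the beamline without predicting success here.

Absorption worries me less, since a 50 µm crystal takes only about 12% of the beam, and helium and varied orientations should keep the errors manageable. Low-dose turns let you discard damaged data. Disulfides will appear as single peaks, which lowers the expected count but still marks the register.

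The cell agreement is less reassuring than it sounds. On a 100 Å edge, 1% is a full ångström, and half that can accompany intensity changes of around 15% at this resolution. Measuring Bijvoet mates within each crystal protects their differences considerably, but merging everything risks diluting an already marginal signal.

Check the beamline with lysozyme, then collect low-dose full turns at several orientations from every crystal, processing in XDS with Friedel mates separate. Before discarding anything, ask whether the statistic used to judge the crystals also depends on the program that merged them. A scaling error of 1% would use up your whole error allowance. What follows had to be found by trial, and nothing in your setup predicts it: AIMLESS can return an anomalous correlation near zero from sulfur data that give sites after local scaling and anomalous weighting in phenix.scale_and_merge. That rests on slender evidence, so compare the two programs' half-set correlations on identical input.

Give Phenix every consistently indexed, unmerged sweep, lowering minimum_datafile_fraction to about 0.05 if lengths vary widely. Non-isomorphism remains possible, so also merge the unit-cell clusters there, but keep the full set unless a subset is clearly better. Search the strongest merge with up to 10,000 SHELXD trials, starting at the resolution where d″/σ drops to about 1.3. Confirm a distinct high-scoring solution by density modification in both hands, then record the sites before consulting the published model.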